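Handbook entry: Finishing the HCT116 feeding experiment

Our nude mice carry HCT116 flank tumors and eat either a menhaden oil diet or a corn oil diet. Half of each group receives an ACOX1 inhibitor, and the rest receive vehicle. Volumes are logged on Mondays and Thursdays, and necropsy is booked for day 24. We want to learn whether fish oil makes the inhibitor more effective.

Comparing sizes is customary, but with fish oil, ACOX1 inhibition can remove cancer cells while fluid, necrosis and perhaps stroma apparently maintain bulk.

1. Bisect, drain and weigh tumors, because fluid adds mass.
2. Scan entire pan-keratin-stained sections, because selected fields hide damage.
3. Measure non-necrotic, keratin-positive cells with intact nuclei, because debris also stains.
4. Divide their area by total tissue area, including necrosis and stroma, and multiply by drained weight. Judge efficacy on this, since it estimates surviving cancer.
5. Report size secondarily and compare composition between arms, because evidence for this bias remains thin.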